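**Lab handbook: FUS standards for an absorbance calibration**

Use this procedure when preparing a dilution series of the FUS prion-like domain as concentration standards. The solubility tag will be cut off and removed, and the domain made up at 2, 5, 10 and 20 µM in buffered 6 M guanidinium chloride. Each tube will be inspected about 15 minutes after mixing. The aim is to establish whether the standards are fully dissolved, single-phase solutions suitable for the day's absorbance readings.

An early inspection is enough for these standards. Clarity is misleading when freshly cleaved FUS domain is concentrated enough to condense in an ordinary, nondenaturing buffer, where it can stay clear for about 10 hours before droplets appear. These tubes contain 6 M guanidinium chloride, which disrupts the interactions that drive condensation. At these concentrations the protein is well within its solubility, so there are no droplets to wait for.

1. Make every dilution in the same buffered guanidinium solution, so that all standards have the same background absorbance.
2. Mix each tube thoroughly, because an unevenly mixed standard gives a wrong concentration.
3. Inspect the tubes at 15 minutes and accept clear ones as dissolved, since this solvent keeps the domain dispersed.
4. Blank the spectrophotometer with the solvent alone to subtract its contribution.
5. Read the standards at 280 nm from lowest to highest, which limits the effect of carryover, and use them for that day's calibration.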